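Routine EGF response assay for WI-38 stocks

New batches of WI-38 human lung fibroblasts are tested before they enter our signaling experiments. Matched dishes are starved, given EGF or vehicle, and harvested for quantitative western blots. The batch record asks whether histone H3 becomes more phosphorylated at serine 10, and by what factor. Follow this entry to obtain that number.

Fibroblast H3 tails dimethylated at lysine 9 carry the detectable rise after EGF, yet many H3S10ph antibodies cannot bind them. A responsive batch can therefore look inactive.

1. Use anti-H3K9me2S10ph for the main measurement, with conventional H3S10ph and total H3 on companion blots, so both phosphorylated forms are covered.
2. Qualify each antibody lot against 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. Reject cross-reactive dual-mark lots, because K9me2 is hundreds of times more plentiful.
3. Starve for 24 hours and verify similar cell cycle profiles, since mitosis also elevates the dual mark.
4. Harvest 30 minutes after adding 750 pM EGF, as the signal later fades.
5. Block in BSA and titrate loading for each antibody, because their linear ranges differ.
6. Record each mark as its loading-corrected signal divided by the mean corrected vehicle signal. Use replicate dishes to distinguish induction from scatter.
7. Review both marks in a trusted batch before failing a new one. Experience elsewhere is mixed, so confirm the pattern in our stocks.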